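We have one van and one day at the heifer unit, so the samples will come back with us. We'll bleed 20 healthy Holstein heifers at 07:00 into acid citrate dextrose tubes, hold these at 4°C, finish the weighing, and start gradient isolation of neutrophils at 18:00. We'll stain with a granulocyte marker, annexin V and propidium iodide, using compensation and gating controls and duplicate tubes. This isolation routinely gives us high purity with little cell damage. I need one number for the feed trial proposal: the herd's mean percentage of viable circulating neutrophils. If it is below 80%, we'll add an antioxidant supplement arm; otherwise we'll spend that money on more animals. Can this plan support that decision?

I need the viability of neutrophils in the circulation, and this plan measures the viability of those recovered after eleven hours in a cold tube and a gradient. The question is whether those two numbers could fall on opposite sides of 80%.

Twenty heifers should give adequate precision if they represent the herd. With a between-animal SD of even ten points, the mean would be known to about five points either way. The granulocyte marker and compensation controls cover gating, and the isolation's record suggests that it adds little damage itself.

That record doesn't tell me what happens between 07:00 and 18:00, though. Neutrophils are short-lived. In the animal, ageing cells are cleared and replaced, so I expect healthy heifers to have circulating viability well above 80%. In a tube, dying cells accumulate. Citrate dextrose and cold should slow that, but chilling and rewarming can also stress neutrophils, and nothing here establishes the size of the loss. A true 95% could plausibly read as 78%, buying a supplement arm to treat a storage effect. Duplicates would share the same delay and agree perfectly well.

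Could I at least trust a high result as a lower bound? Not entirely, because dying neutrophils change density, clump or fragment, and can be lost in the gradient and washes. The recovered cells could look healthier than the blood they came from. With errors possible in both directions, I can't apply a correction or simply move the threshold.

The single van only fixes when we leave, and nothing stated requires bleeding first. Weighing beforehand may mobilize some neutrophils through handling stress, but I expect that to alter their count much more than their viable fraction. A percentage also doesn't require purified cells.

I wouldn't base the spending decision on the current schedule. I would weigh first, bleed just before departure, and stain immediately on return, ideally within two to three hours, using whole blood with gentle red-cell lysis and a wash into calcium-containing annexin buffer instead of the gradient.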